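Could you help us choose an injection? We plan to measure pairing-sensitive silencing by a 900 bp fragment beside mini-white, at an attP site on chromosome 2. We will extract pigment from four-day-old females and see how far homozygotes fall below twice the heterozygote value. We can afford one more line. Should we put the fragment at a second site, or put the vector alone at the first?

Eye colour varies with age and sex, but using only four-day-old females takes care of that. My concern is the word "twice". It enters your calculation as a known number, although nothing in the experiment tests it. When such a number is wrong, its error ends up in whatever you are estimating.

Polymer physicists meet this when they watch a film flatten on a nonstick coating. If they assume that it cannot slide, the extra speed is credited to low viscosity, and the fit still looks good.

Your doubling corresponds to their zero sliding, and your silencing to their viscosity. If the reporter would naturally rise eightfold and your fragment holds it to twofold, you will dismiss a working silencer. A second site would only add another unknown baseline.

So inject the vector alone. Depending on the landing site, mini-white by itself can give homozygotes roughly four to twelve times the heterozygote pigment, for reasons that remain unknown. Keep the vector identical apart from the fragment, and extract 30 to 50 heads per sample from both zygosities of both lines. Divide the test line's heterozygote/homozygote ratio by the empty line's, carrying through the uncertainty in all four values. A score clearly above 1 indicates pairing-sensitive silencing at that site.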